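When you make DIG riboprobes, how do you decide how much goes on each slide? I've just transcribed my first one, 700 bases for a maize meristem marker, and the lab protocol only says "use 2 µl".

I'd go by mass and then titrate, because transcription yields vary too much for "2 µl" to carry over between probes. A common starting point for plant sections is 0.5 ng of probe per µl of hybridisation mix per kb of probe length. For 700 bases and 100 µl per slide, that is about 35 ng a slide. Use the original length in that calculation even if you hydrolyse the probe.

To find your concentration, remove the template with DNase, clean up the RNA, and run 1 µl on a gel beside a known amount of RNA ladder. You want one main band of about the right size before any hydrolysis. A Qubit gives a better number, whereas a NanoDrop reads high if free nucleotides remain. For a first probe, it's also worth dotting tenfold dilutions onto nylon beside a labelled control or a proven lab probe and detecting with anti-DIG, which confirms that the label went in.

On the first run, try roughly 10, 35 and 100 ng per slide, plus the lab's 2 µl if that falls well outside the range. Check whether the protocol means a diluted stock, as 2 µl of neat probe could be several hundred nanograms. Include a sense control at the highest dose and a reliable positive, such as knotted1. Each apex gives only a few median sections, so spread comparable ones across the doses and develop them for the same time.

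Choose the lowest dose that gives a crisp pattern with clean surrounding tissue. If everything turns purple, drop three- to fivefold. If the signal is faint but clean, develop for another night before adding more probe. If the positive is blank too, look at the tissue, protease step or detection reagents.

Once you have a dose, dilute the probe in 50% formamide so that 2 µl really is one slide's worth, and store small aliquots at −80 °C.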